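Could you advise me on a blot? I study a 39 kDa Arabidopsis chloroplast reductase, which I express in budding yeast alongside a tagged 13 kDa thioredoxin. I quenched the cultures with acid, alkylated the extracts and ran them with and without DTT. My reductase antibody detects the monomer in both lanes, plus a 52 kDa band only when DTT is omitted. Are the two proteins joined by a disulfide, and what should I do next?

A mixed disulfide is a sound working interpretation. In leaf extracts, a band at this position would first raise suspicion of the abundant Rubisco large subunit, which can give more nonspecific signal without reductant. Your extracts come from yeast, which has no Rubisco, so proceed as usual. Probe a duplicate blot for the thioredoxin tag, and include strains lacking each protein. If both antibodies detect the 52 kDa band, it requires both proteins, and DTT releases the monomers, you can report a disulfide-linked pair. Then use cysteine variants to locate the linkage.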